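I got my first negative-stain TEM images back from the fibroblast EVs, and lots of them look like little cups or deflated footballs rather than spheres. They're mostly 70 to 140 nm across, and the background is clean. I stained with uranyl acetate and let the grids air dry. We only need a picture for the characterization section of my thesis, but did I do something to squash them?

You did nothing wrong. That cup or deflated football shape is the classic appearance of EVs in negative stain. They are roughly spherical in solution, but they collapse as the grid dries, and uranyl acetate pools in the dent. Cups of 70 to 140 nm on a clean background are just what you would hope to see from a small EV prep.

Use the images you have. Pair a wide field showing several vesicles with a close-up, and put scale bars on both. The legend could read, "Transmission electron micrographs of fibroblast EVs negatively stained with uranyl acetate, showing the cup-shaped morphology typical of dehydrated vesicles." If you only took close-ups, the same grids can go back in the microscope, since they usually keep for months in a dry grid box.

If you quote a size range, measure 100 or so vesicles across several fields in ImageJ and call the values apparent diameters, because drying distorts them. Expect nanoparticle tracking to read somewhat larger, as it measures hydrated particles and misses the smallest ones.

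Cryo-EM would show their native round shape, but you don't need it for a characterization figure.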